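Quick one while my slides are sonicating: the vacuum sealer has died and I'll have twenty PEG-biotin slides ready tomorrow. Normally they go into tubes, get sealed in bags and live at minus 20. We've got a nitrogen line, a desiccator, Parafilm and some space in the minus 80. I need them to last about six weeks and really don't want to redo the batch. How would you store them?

I'd pack them under nitrogen with desiccant and keep them at minus 20 as usual. The vacuum is mainly there to exclude moisture and oxygen, and dry nitrogen does that job well, so six weeks should be fine.

1. After the final rinse, blow the slides completely dry with nitrogen, including the edges and any drilled holes. Give them 15 to 30 minutes in the desiccator if it's clean and free of grease.

2. Put each slide, or slide and coverslip pair, in a clean 50 mL screw cap tube with nothing touching the PEG faces. Packing them separately means you only expose what you need that day.

3. Run a gentle stream of nitrogen to the bottom of each tube for about 30 seconds, withdraw the line slowly and cap tightly straight away. Parafilm helps secure the cap, but it is gas permeable and cracks in the cold, so don't rely on it as the seal.

4. Put a few tubes in each zip freezer bag with fresh silica gel sachets, flush with nitrogen and close. An airtight jar or gasketed food box is even better. Store them in the dark, preferably in a freezer without automatic defrost.

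5. Let each tube reach room temperature before opening, which takes about 30 minutes, so that water doesn't condense on the surface.

The minus 80 also works with the same packing, and I'd choose it if your minus 20 cycles in temperature or is opened constantly. Allow a little longer for warming. I'd only use the desiccator at room temperature for slides you'll need within a few days.

Test one fresh slide tomorrow, recording how much labelled sample sticks without neutravidin and how much binds with it. Repeat that at the same concentration before any precious experiment late in the batch. If sticking has crept up, ten minutes with 0.2% Tween 20 followed by a thorough rinse often makes the surface usable.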